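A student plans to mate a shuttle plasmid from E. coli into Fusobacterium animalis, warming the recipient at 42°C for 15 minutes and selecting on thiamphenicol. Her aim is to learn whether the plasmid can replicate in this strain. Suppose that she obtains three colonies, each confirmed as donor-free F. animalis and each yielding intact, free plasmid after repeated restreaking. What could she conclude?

Model answer: The warming step is a treatment borrowed from other bacteria. A stress that aids transfer in one species may do nothing in another, leaving fewer colonies than were attainable. In F. animalis, on evidence from one strain, this heat step gives no significant gain, whereas 15 minutes in 12% ethanol gives about fourfold. She may well have missed some colonies.

That loss matters when a conclusion depends on how many colonies appear, or on their absence. Her question needs only a verified positive. Inefficient entry cannot make a plasmid persist as a free molecule through many generations, and a dozen colonies would give the same answer as three. She can conclude that the plasmid replicates in this strain under selection, with no need to change the pretreatment or repeat the mating on a larger scale.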